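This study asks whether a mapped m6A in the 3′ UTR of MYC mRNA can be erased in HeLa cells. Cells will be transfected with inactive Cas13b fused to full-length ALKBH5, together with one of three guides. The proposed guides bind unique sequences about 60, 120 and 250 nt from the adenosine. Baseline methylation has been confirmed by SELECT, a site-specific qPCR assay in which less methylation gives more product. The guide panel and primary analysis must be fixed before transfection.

Guide placement will stay as proposed. A spacer needs to cover the adenosine when the editor is dLwaCas13a on a short linker to the isolated ALKBH5 catalytic domain, whose reach appears very narrow. Our construct is full-length ALKBH5 on dCas13b, which is reported to act well beyond these distances, so flanking guides are appropriate.

We will calculate SELECT product as 2^(−ΔΔCt), normalised to an unmethylated MYC position and to a non-targeting guide. The guide giving the largest reproducible increase over its catalytically inactive control will be carried forward.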